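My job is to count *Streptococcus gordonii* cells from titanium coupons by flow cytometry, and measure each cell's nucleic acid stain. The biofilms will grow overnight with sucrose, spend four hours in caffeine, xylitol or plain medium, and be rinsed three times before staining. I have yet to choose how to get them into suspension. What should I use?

People will ask whether caffeine interferes with the dye, but three rinses should leave little behind. What concerns me is turning a connected mass into supposedly separate units. Any that remain together register once, with their signals added. Sorted white blood cells can show red-cell RNA in this way, probably because an unnoticed passenger shares the droplet.

If my treatments leave more passengers, I'd report fewer bacteria with more nucleic acid apiece, even if neither had changed.

In *S. mutans*, both compounds can make a biofilm harder to sonicate apart within four hours, apparently by inducing a matrix-binding lectin. I can only suspect that of *S. gordonii*, so I'll pilot all three conditions in an ice-cold cup horn, from 4 to 16 ten-second cycles, scoring clumps in at least three fields each. The most stubborn condition will set the duration for everyone. I'll take the shortest that leaves clumps equally rare, then verify that controls keep their viability and signal.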